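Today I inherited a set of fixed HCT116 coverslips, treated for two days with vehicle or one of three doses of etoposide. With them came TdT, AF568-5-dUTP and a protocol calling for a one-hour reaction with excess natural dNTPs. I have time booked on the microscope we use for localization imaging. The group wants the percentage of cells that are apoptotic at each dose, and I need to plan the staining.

A DNA end becomes visible only when TdT puts at least one dye on it, and bulky dye nucleotides seem to go on much more slowly than natural ones. A short reaction rich in dNTPs can therefore leave some ends dark. If I were counting individual breaks, that would cost me signals, and I would use 50 µM dye-dUTP with 10 µM dNTPs for 12 hours.

But the number requested is the percentage of apoptotic cells. An apoptotic nucleus has so many ends that labelling a portion lights it up. Missing some will not change how I classify it, so the ordinary one-hour TUNEL protocol is right. My plan is as follows.

1. I will wash and permeabilize the coverslips as the protocol directs.
2. I will treat a spare with DNase I as a positive control, and reserve an etoposide-treated one for a reaction without TdT.
3. I will apply the standard mix and incubate for one hour at 37 °C in a covered, moist chamber.
4. I will stop the reaction, wash in PBS, counterstain with DAPI and mount.
5. I will take ordinary widefield images at a fixed exposure, choosing fields in the DAPI channel so that bright cells do not steer me.
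6. I will use the controls to set one threshold for strongly positive nuclei. Etoposide makes breaks directly, so I will also check that positives show condensed or fragmented chromatin.
7. For each dose and replicate, I will divide positive nuclei by all nuclei and multiply by 100.

Dying cells can detach, so I will state that the percentages describe cells remaining on the glass. Provided the DNase control is bright and the enzyme-free control is dark, I can stain and image the whole set today.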